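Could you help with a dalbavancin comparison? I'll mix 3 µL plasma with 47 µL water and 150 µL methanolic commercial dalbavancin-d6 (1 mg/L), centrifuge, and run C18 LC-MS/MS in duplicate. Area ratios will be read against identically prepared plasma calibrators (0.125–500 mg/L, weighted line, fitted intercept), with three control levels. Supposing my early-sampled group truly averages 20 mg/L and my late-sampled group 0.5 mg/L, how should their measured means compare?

Every tube receives the same amount of dalbavancin-d6, so the area ratio corrects for variation in injection and ionization, and the plasma calibrators convert that ratio to concentration. Both group means are within your range, with the lower one four times the bottom calibrator.

The internal standard is generous: 150 ng per 3 µL of plasma is equivalent to 50 mg/L. That makes it reasonable to wonder about unlabelled dalbavancin in the d6 material. For illustration, 0.1% would contribute the equivalent of 0.05 mg/L, and 1% would contribute 0.5 mg/L, as much as your late group contains. However, the same amount enters every calibrator, control and sample. It raises the calibration line by a constant, which your fitted intercept removes when concentrations are calculated. It would bias the results if you forced the line through zero or changed internal standard solution between calibrators and samples, and your plan does neither. A large background could cost some precision at the bottom of the curve, but would not systematically inflate the late group's mean.

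The measured means should therefore be close to 20 mg/L and 0.5 mg/L, about a 40-fold difference, within ordinary assay error.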